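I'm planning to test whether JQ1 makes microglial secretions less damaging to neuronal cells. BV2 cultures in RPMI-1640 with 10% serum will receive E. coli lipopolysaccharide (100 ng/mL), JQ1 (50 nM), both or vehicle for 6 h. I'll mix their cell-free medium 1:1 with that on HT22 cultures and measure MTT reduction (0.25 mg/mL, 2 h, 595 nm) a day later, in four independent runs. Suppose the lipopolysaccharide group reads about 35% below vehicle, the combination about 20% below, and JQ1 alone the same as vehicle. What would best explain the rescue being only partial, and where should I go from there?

The step your controls see least well is the transfer, which also delivers up to 50 ng/mL lipopolysaccharide and 25 nM JQ1 to the HT22 cells. Direct lipopolysaccharide toxicity could leave a deficit that JQ1 cannot rescue, but HT22 cells respond weakly, and injury usually takes roughly microgram-per-mL concentrations. It is unlikely to explain your remaining 20%.

Transferred JQ1 could instead protect HT22 cells directly, which the JQ1-only group cannot reveal because it has no injury to prevent. At half the concentration the microglia received, I consider that a less likely source of rescue, though it is easy to test.

The best explanation is incomplete suppression of microglial output. You recover about 15 of 35 points, or roughly 40%, and 50 nM is around or below typical half-maximal cellular concentrations of JQ1. Only some inflammatory mediators depend strongly on BET proteins, and simultaneous dosing may let early secretion escape.

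Next, try roughly 50 to 500 nM JQ1, with and without pretreatment, measuring TNF, IL-6 and BV2 viability. Include medium incubated without microglia, and JQ1 added to lipopolysaccharide-conditioned medium only after collection, especially as the dose rises. Confirm with cell counts and a death assay, since MTT also reflects growth and metabolism.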